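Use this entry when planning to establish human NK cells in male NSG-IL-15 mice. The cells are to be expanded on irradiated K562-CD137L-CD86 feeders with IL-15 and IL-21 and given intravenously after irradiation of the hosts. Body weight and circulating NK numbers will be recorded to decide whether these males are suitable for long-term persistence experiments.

1. Wash the cells and finish the culture with 2–4 days in medium containing no cytokines, not even IL-15. In female NOG-IL-15 mice, cells fed up to harvest cause a temporary fall in weight at 24–48 hours, and this preparation prevents it without costing engraftment. Skipping it could make a usable host look unsuitable. Include both the wash and the rest, as their separate contributions are unresolved.

2. Start with two days, and keep the interval identical across donors. The size of the loss depends on the donor, and unequal rests would confuse those differences further.

3. Make the first cohort a pilot. Findings differ from lab to lab, and they cannot be assumed to extend to males or to NSG-IL-15 mice, which have much less IL-15. Two days before harvest, divide one culture, preferably from a donor whose cells are poorly tolerated. Wash both portions and add cytokines back to only one, so that both have the same handling.

4. Irradiate the recipients four days before injection, using a dose approved for your colony. NSG-IL-15 mice tolerate 1.5 Gy. Keep the dose the same in all groups, because irradiation aggravates the cell-related loss in NOG-IL-15 mice. Reserve an irradiation-only group to show what conditioning alone does.

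5. Count the cells after the rest and inject ten million viable cells per mouse. Counting earlier could leave the groups with unequal doses.

6. Weigh before injection and daily afterwards, watching every donor's recipients closely at 24–48 hours. A weekly weighing could miss the dip, and resting is not proven to make all donors tolerable.

7. Measure blood NK counts in both cell groups, since the rested cells must also engraft in this host. Unless the pilot shows poorer engraftment or a failure to protect weight, use rested cells for the persistence work.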